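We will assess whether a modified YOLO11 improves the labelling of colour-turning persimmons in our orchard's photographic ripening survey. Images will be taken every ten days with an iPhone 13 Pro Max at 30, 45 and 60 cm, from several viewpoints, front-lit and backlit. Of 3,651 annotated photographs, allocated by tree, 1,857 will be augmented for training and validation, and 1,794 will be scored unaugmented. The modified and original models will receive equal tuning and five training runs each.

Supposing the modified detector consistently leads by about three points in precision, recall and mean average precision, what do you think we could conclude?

The first thing I would weigh is that training and test photographs share a phone, an orchard and a shooting protocol. The modified detector could be especially good with that phone's colour processing or your cultivar's foliage, and its lead might shrink elsewhere. To undermine your conclusion, though, the survey photographs would have to differ materially from the test photographs. You are choosing a detector for this same survey, and your images cover its dates, distances, viewpoints and lighting, so the match is appropriate.

I would also ask whether repeated pictures of the same fruit could reward memorisation. That would matter if photographs were allocated individually, but allocation by tree keeps each fruit's repeated views and visits together. An occasional neighbouring tree in the background is unlikely to supply three points across 1,794 unaugmented test images. Training luck is a similarly poor explanation, given equal tuning and a lead that persists over five runs each. Precision and recall also rise together, along with mean average precision, so the gain cannot be explained by a more favourable confidence threshold.

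You could reasonably conclude that the modified detector labels colour-turning persimmons better than the original in your orchard's survey, by about three points, including on trees it was not trained on. It should miss fewer fruit, and a larger share of its labels should be correct, which is a sound reason to adopt it. Performance with other cameras or in other orchards is a separate question that you do not need to settle for this decision.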